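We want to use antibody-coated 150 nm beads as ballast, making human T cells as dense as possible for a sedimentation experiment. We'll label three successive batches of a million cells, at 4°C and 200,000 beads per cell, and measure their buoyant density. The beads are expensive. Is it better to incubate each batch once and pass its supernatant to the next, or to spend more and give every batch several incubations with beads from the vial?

Best answer. Passing the liquid along means reusing a reagent that has already been through a selection. If some of its members react much better than others, the first use takes those away. The leftovers can have almost the original concentration and little of the original activity.

Your first batch may take the beads with the most usable antibody, leaving poorer ones for its successors. That mechanism is unconfirmed, but it would give progressively lighter cells, and you might attribute the trend to the batches themselves. Even the first batch is likely to be lighter than it could be.

Take the second option. One incubation can stop at around half of a T cell's capacity although roughly 95% of the beads are left, so their presence is no assurance that they are worth saving. Incubate each batch in 100 µL of PBS with BSA for 30 minutes at 4°C, spin at 300 × g for 10 minutes, and replace the supernatant with beads from the vial. Buy enough for at least three rounds per batch. In a pilot, measure iron per cell after each round, with an antigen-negative control, and adopt the number of rounds beyond which fresh beads add no more.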